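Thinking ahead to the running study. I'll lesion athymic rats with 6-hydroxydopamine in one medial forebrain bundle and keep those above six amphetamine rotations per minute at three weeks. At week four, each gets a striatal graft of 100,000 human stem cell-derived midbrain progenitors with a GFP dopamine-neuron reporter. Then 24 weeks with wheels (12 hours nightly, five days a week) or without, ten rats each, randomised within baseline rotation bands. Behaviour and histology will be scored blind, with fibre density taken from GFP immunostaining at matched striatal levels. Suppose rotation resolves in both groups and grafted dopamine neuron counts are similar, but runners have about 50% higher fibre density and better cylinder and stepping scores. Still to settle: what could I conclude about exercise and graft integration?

I could conclude that running increases striatal innervation by the grafted dopamine neurons, without detectably changing their number, and improves forelimb use in grafted rats.

Similar counts with 50% higher fibre density point to more outgrowth per neuron. Could sprouting from surviving host axons account for that? It could with tyrosine hydroxylase staining, which labels both sources, but only the graft carries GFP, so host fibres cannot enter this measurement. The rotation threshold also selects severe bundle lesions, leaving few host axons to sprout, and randomisation within bands should balance any sparing. Host sprouting is therefore an unlikely source of the motor gain too.

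Resolution of rotation in both groups fits, because modest dopamine release is enough to correct it and the test reaches its ceiling early. Cylinder and stepping performance need more extensive reinnervation, so they can still separate the groups.

I would report that exercise enhances graft-derived innervation, accompanied by better motor recovery, consistent with improved functional integration.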